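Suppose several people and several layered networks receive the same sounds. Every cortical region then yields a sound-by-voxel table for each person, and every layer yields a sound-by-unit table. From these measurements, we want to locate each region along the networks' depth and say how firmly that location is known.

Each layer mixes brain-relevant and surplus features. Regression can downweight the surplus, whereas representational similarity analysis cannot. So write estimated depth as d = D(metric) + listener noise. Resampling listeners varies only the second term, and averaging shrinks only that term. Exposing the first requires both metrics. Therefore correlate depths across network-region pairs between listener halves for each metric, then between metrics. High within-metric agreement with much lower between-metric agreement implicates D. Since neither metric is privileged, claim only what both preserve, which may be regional order without exact layers.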